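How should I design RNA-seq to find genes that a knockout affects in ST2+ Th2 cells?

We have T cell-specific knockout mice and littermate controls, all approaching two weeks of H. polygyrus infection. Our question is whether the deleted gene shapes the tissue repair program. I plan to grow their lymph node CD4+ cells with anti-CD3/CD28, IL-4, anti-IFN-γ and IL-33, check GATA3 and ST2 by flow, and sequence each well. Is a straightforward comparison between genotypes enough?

**Best answer:** Fix the culture before paying for libraries. Your infection-primed Th2 cells become tissue-resident-like in IL-2 and IL-33 alone. Anti-CD3/CD28 shrinks the ST2+ population in relative and absolute terms, and IL-33 does little to rescue it. Both genotypes could therefore show little repair activity, making an important gene look irrelevant.

Keep each mouse separate. Plate total CD4+ cells without activating antibodies at 0.5 million/mL in complete RPMI, add human IL-2 to 100 U/mL and mouse IL-33 to 25 ng/mL, and harvest after five days. Skip IL-4 and anti-IFN-γ. If you're tempted to boost yield with TSLP, it only works alongside IL-25.

Check littermate cultures against IL-2-only and anti-CD3/CD28 controls for GATA3+ST2+FOXP3− numbers and secreted amphiregulin. Count that population in the knockouts too, since failure to develop would itself be informative.

The wells will remain mixed, so sort live ST2+ cells bearing the TSLP receptor before extracting RNA. Then compare genotypes with mice as replicates. Confirm key hits in intestinal Th2 cells, which these cultures only approximate.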